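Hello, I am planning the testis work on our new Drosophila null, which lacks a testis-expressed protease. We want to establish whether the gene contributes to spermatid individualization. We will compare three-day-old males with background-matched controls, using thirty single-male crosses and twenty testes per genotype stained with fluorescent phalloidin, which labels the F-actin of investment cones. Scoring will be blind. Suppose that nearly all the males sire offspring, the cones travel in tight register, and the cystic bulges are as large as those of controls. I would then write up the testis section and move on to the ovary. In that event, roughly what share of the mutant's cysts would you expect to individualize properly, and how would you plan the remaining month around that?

The estimate depends on what each observation measures. Siring offspring requires only a small part of normal sperm output, so thirty fertile males would exclude sterility while leaving room for a large defect. Background differences and scorer bias are already covered by the design, and twenty testes should reveal any common disruption of the cones.

The stronger argument for normality is therefore the phalloidin result. Cone register is a useful proxy in mutants where individualization fails because the actin machinery assembles badly or scatters. The outcome of interest, however, is that each of 64 spermatids ends up stripped of excess cytoplasm and enclosed in its own membrane. Reading that from the cones assumes that orderly passage guarantees finished work. A protease could break this link, since it might loosen cytoplasmic contents or permit membrane remodeling without contributing to movement. The cones could then advance in perfect register and leave incompletely separated spermatids behind.

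Normal cystic bulges partly answer this objection, because they show that cytoplasm is being collected in bulk. That makes wholesale failure unlikely. Yet a few spermatids left sharing cytoplasm would barely alter bulge size. As an illustration, if each spermatid independently had a 3 percent chance of failing, only about 14 percent of cysts would be flawless, although 97 percent of sperm would be normal. Clustered failures would give a much higher share. All the proposed observations could thus look the same whether nearly every cyst or very few finished properly.

Separating those cases requires seeing the membranes behind the cones, which are too closely packed for ordinary fluorescence microscopy. More crosses or more phalloidin staining would not help.

No dependable share follows from these results, and a minority of fully normal cysts remains a serious possibility, though an unproven one. The month should start with fixing mutant and control testes for transmission electron microscopy, then scoring cross-sections of mature cysts blind for individually wrapped spermatids and retained cytoplasm, using several males per genotype. Ovary work can proceed during processing, but the testis conclusion should wait for those counts.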